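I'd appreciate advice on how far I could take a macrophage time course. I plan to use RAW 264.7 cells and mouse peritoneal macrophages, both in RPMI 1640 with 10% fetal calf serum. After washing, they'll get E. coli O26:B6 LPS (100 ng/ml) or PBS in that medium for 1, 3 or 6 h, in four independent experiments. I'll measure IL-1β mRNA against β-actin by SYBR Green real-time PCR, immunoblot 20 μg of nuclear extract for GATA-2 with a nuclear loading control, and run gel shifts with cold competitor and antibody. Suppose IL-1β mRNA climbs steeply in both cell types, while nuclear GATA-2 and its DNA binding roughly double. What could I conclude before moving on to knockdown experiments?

One thing to weigh is whether LPS injures the cells enough to mimic a response. It can kill macrophages, but that generally takes longer exposure or a sensitiser such as interferon-γ or caspase inhibition. At 100 ng/ml for up to six hours in serum, little death is expected. Doubling GATA-2 per microgram of nuclear protein by selective loss would require roughly half the cells to disappear, and specifically those with little GATA-2. Death would also be a poor explanation for steep IL-1β induction, so I would set this aside.

A twofold change is small enough that uneven extraction deserves a thought, but equal protein input, your nuclear loading control and time-matched PBS samples address it. Provided the cold competitor removes the shifted band and the antibody supershifts or disrupts it, you can reasonably assign that complex to GATA-2.

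You could conclude that LPS raises IL-1β mRNA, accompanied by increased nuclear GATA-2 and GATA-2 DNA-binding activity, in both primary macrophages and the cell line. Since protein and binding rise about equally, the simplest reading is more GATA-2 in the nucleus, with no need to invoke greater activity per molecule. A rise before or alongside the mRNA would fit a role in induction, while a later one would fit maintenance or a parallel response. You would not yet have shown that GATA-2 occupies the Il1b locus in cells or is required for its expression, but you would have a sound reason to proceed to knockdown.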